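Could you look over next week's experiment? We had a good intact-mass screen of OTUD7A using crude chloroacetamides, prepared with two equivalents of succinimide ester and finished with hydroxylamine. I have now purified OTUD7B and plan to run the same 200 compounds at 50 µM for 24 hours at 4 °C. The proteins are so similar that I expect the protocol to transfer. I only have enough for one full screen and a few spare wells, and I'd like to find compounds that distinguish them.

Use those spare wells first. Hydroxylamine carried into the assay can wipe out OTUD7B's MS signal even though OTUD7A tolerates it, so copying the protocol could waste your batch. The evidence is limited and constructs may differ, so check yours.

Give it the full incubation with DMSO, with hydroxylamine, and with amine-free reaction mixture both quenched and unquenched. Look at raw protein intensity as well as the masses.

If hydroxylamine lowers the intensity, prepare fresh library and leave the quench out, as long as the unquenched blank is mainly unmodified protein. Leftover ester shows up in increments of about 76 Da. Should that background be heavy, cut back the ester or purify.

Keep reagent-only wells on the screening plate. Pick compounds whose expected single adduct beats the purified parent fragment at 50 µM, and drop anything that labels twice or more.

Please don't read selectivity from quenched OTUD7A percentages against unquenched OTUD7B percentages. Purify your hits, which then need no quench, retest both enzymes identically, and follow up with competitive profiling in lysate.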